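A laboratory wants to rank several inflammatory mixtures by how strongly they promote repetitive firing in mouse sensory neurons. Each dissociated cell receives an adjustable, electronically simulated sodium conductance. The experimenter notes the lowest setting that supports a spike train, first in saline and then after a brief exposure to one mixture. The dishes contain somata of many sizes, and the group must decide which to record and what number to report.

Let g* be the least added conductance, divided by capacitance, that permits more than three spikes at rheobase. It measures distance from a tipping point. Because mediators can alter voltage and rheobase too, reset to −65 mV and find rheobase again in each condition and as conductance rises.

Suppose a cell starts at b and mediators bring it to e. The signal is Δ = b − e. Strong inflammatory stimulation tends to bring different size classes to a similar e, so their signals differ mainly through b. Small putative nociceptors start barely above e. Medium–large neurons start around twice as high as e or more, giving a severalfold larger Δ.

The required cell count scales as (SD/Δ)². At equal scatter, a quarter of the signal therefore costs sixteen times as many cells. It follows that you should record medium–large neurons that fire transiently at baseline.

If mediators alone cause repetitive firing, e is zero and log(e/b) is undefined. Keep those cells and rank mixtures by Δ, accounting for baseline.

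This pattern rests on limited data, and size cutoffs vary by species, so first pilot both classes in your mice.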